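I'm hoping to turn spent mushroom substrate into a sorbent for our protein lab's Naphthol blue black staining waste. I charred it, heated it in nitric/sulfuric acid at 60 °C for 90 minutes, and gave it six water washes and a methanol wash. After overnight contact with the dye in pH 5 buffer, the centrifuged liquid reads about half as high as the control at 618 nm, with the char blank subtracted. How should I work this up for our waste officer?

First establish whether the lower reading means less dye. Oxidation this severe can leave char releasing soluble fragments through many washes. They appear to bind even anionic dyes such as yours, pushing the peak some 35 nm higher and probably exaggerating removal. Your blank accounts for their color alone. The evidence is too narrow to predict your feedstock's behavior, so test it as follows.

1. Shake the same dose overnight in dye-free pH 5 buffer and centrifuge it. Keep the liquid and note any browning.
2. Run full scans of that extract, your treated sample and untreated dye. Subtract the extract from the sample. This is the deciding comparison, since the band should keep its position and shape within replicate variation.
3. For added assurance, prepare dye standards in the extract and compare their corrected spectra with standards in buffer.
4. If shape and response hold, report 100 × (control concentration − residual concentration)/control concentration.

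If the band is displaced, describe the leaching and shift to your waste officer and explain that this assay gives no valid removal figure. Getting one would take an independently validated procedure, such as extracting the dye from the solid.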